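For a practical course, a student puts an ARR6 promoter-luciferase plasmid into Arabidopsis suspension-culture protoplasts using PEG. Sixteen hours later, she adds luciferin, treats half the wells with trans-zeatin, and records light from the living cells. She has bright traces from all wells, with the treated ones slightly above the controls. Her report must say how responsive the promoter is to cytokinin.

**Can she conclude that the promoter responds weakly?**

She cannot. Luciferase made overnight without hormone probably swamps the newly induced enzyme. Fold induction equals 1 + S/B, where S is induced signal and B is background, so a large B conceals most of a real response. Dividing by baseline does not restore it.

**How should she repeat the experiment?**

She should transfect in the morning and rest the cells for only 6 hours at about 25°C. She then adds 200 µM D-luciferin to at least four wells per condition and reads every 5 minutes. At 7 hours, she adds 1 µM trans-zeatin or mock and continues for up to 10 hours. She reports the ratio and the difference of the treated and mock areas under the post-treatment curves.

**How can she check the explanation?**

She can measure an endogenous target by qPCR, since those genes can still respond after an overnight rest. Because the recommended timing derives from one culture, she should also compare 4, 6 and 8 hours with overnight, judging separation against noise.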